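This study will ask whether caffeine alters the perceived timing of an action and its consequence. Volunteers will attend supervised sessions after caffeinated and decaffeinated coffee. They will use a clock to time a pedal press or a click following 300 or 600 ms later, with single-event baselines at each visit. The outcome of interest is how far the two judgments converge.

Comparing baseline-corrected means would leave perceptual change indistinguishable from occasional wrong-event answers, which shift each mean by roughly their rate times the delay. This problem is known from online keypress-and-tone tasks, so we will check for it in our sessions.

We will plot every volunteer's untrimmed responses, looking for more answers at the other event than equally far in the opposite direction. No-shift, false-report and causal-inference models will be compared by AIC within each volunteer and visit. The caffeine effect will be reported both including and excluding volunteers best fitted by false reports.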